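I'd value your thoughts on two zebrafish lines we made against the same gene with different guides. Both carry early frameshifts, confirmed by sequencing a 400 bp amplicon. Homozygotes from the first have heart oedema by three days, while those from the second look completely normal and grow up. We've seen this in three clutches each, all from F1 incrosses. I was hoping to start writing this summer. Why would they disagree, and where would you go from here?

My best bet is that the first line carries a second mutation, either off-target or from the founder's background. Heart oedema is a common nonspecific phenotype, and F1 incrosses readily expose such mutations. The other main possibility is that the second allele isn't null, because exon skipping or a downstream start codon preserves function. Less likely, it triggers compensation by related genes through mRNA decay.

Cross carriers of the two lines first, then score embryos blind and genotype them, including the healthy ones. Oedema in the transheterozygotes implicates your gene and suggests the second allele is weaker. Healthy transheterozygotes favour a second mutation, although one partly functional copy could suffice. Also genotype about 50 affected embryos from the first line, since affected heterozygotes or wild types point elsewhere.

Meanwhile, sequence cDNA across the targeted exons in both lines, as your 400 bp amplicon won't reveal altered splicing. Measure transcript and paralogue levels by qPCR, and protein if you have an antibody. Try rescuing the first line with wild-type mRNA, remembering that it may not last three days.

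Start outcrossing now, because two generations take about six months. If things remain ambiguous, a promoter or whole-gene deletion is the cleanest arbiter. The quick tests should fit before summer writing, but hold off attributing the oedema to your gene until they're in.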